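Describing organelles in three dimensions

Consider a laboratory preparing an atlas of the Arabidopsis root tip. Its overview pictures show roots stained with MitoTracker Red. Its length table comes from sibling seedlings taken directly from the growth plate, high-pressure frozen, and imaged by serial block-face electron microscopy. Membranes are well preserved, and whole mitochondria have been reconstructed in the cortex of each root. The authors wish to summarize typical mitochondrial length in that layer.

A baseline becomes doubtful when the mitochondria being measured have been exposed to MitoTracker Red. In Arabidopsis, the dye can increase their apparent size and elongation, and replication merely repeats any such bias. Live measurements of native length are therefore made in unstained plants carrying a fluorescent protein marker.

In this atlas, the measured roots went from the plate to freezing without meeting the dye. The stained roots contribute pictures only. Dye-induced elongation cannot have entered the table, and the authors can proceed with ordinary morphometry. Their reconstructions also avoid the underestimate that arises when a single thin section cuts across a long organelle.

They should calibrate the voxel dimensions, trace the centerline of each complete mitochondrion, and record its length. Each root is then represented by its median, and the medians are averaged, with a confidence interval calculated across roots. Sampling a consistent distance from the tip keeps developmental stage comparable. The result can be reported as typical cortical mitochondrial length under the stated growth and preparation conditions.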